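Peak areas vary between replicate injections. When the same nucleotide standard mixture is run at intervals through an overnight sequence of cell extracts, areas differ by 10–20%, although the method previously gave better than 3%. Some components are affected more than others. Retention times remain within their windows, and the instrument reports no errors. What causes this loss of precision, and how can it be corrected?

The likeliest cause is nucleotide breakdown in the autosampler, since a simple injection volume error would affect all components equally. Plot each area against injection order, then inject a freshly thawed standard six times, followed by the overnight vial.

- If only the old vial shows lower triphosphates and higher di- and monophosphates, it is degrading, possibly through enzymes carried over from extracts. Confirm that the tray is at 4 °C, keep standards near pH 7, and use a separate vial for each injection.
- If fresh standard also varies, especially the most phosphorylated components, suspect adsorption to metal or extract deposits. Replace the guard, wash the column, and condition it with several injections until areas plateau. Persistent losses call for an EDTA wash or inert hardware. On ion-pair C18 that tolerates pH 8, try 50 mM EDTA, pH 8.0, rinsing with 5% acetonitrile before and after to prevent precipitation. If this restores the peaks, repeat it regularly, particularly if you measure ppGpp, which can split within a few dozen injections.
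- If fresh replicates agree but standards following extracts do not, suspect carryover or late-eluting material, which causes ion suppression in MS. Run a blank after an extract, then extend the needle and column washes.
- If small or tailing peaks vary most, inspect the integration baselines and fix the settings.

Should peak ratios prove constant after all, purge the injector and check its seals and the vial fill.

Confirm precision below 3% with standards interspersed among a few extracts before running overnight again. Bracketing standards can correct smooth response drift, but degraded extracts need replacing with frozen aliquots.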